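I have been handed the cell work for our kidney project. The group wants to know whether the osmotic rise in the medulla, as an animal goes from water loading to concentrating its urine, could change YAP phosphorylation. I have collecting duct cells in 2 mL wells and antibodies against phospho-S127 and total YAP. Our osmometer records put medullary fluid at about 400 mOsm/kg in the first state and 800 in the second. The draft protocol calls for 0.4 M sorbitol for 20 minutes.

My first question is whether that dose fits the tissue, because YAP's response can change sign with intensity. The customary 0.2 M or more raises inhibitory phosphorylation through LATS. Twenty minutes at 0.1 M lowers it through OXSR1, apparently without NLK, and target gene expression rises. A standard dose would therefore mislead me for something like mouse colon recovering from dextran sulfate sodium, where the rise is only about 100 mOsm/kg.

Our rise is 800 minus 400, or 400 mOsm/kg, which corresponds to roughly 0.4 M added sorbitol. That is well above the probable crossover between 0.1 and 0.2 M. The draft dose fits, and I will keep it.

I will add 1.33 mL of 1 M sorbitol made in medium to each well, give equally dense controls the same volume of plain medium, and lyse at 20 minutes. I expect more phospho-S127 relative to total YAP. Findings vary between laboratories, so I will confirm the direction in independent cultures before reporting it.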